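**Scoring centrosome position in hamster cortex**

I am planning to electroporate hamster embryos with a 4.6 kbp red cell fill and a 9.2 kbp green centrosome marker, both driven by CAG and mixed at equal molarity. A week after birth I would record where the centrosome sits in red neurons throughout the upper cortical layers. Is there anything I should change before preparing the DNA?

**Best answer**

Make the two plasmids the same size. In mouse cortex, a smaller CAG plasmid labels both superficial and deeper neurons, while a larger partner labels the superficial ones, even at equal molarity. Matching sizes largely prevents that separation. The effect is untested in hamsters, but assume it applies, in which case your present mix would yield centrosome measurements weighted toward the top of the red population. Add noncoding DNA outside the red expression cassette to bring that plasmid to about 9.2 kbp, then mix it equimolar with the marker.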